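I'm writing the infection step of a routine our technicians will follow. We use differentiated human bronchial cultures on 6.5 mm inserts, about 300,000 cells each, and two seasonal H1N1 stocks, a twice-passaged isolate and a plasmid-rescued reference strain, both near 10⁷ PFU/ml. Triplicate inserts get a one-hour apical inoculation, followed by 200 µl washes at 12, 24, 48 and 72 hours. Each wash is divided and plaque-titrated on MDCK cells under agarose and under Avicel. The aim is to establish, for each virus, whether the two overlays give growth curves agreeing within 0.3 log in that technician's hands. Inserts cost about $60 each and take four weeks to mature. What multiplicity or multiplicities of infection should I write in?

My starting point is 0.01 PFU per cell, the usual choice for multicycle influenza growth. That means 3,000 PFU per insert, enough that chance variation in the dose is negligible even if only a modest fraction gets through the mucus.

I wonder whether the stocks are really equivalent at equal PFU. A passaged isolate and a rescued strain may carry different loads of defective particles, induce different amounts of interferon and infect bronchial cells with different efficiency. If I were ranking their fitness, that might justify a second multiplicity. But each comparison here is between two portions of one wash, so whatever happened in the insert is shared by both overlays.

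What does differ between those portions is how plaques develop and get scored. The isolate might form small plaques that are easier to miss under agarose, but that is exactly the disagreement the exercise should reveal, and changing the inoculum wouldn't remove it. Mucus carried into the assay reaches both sets of plates equally at matched dilutions.

Could one multiplicity give too narrow a range of titres? At 0.01, I'd expect seasonal H1N1 to climb through several logs between 12 and 72 hours, which is ample. A high dose would tend to flatten the curve and could damage the epithelium. A second dose would take six more inserts, about $360 of four-week-old tissue per technician, mostly to supply washes that get diluted to the same countable range.

That leaves the 12-hour wash, which may contain little virus. With only a handful of plaques, counting noise alone can exceed 0.3 log, a factor of two. I can handle that risk with a scoring rule.

I'm confident that a single multiplicity is enough. I would write in 0.01 PFU per cell for both viruses, or 3,000 PFU on each of three inserts per virus, and judge agreement only on washes giving at least about 50 plaques in total under one or both overlays.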